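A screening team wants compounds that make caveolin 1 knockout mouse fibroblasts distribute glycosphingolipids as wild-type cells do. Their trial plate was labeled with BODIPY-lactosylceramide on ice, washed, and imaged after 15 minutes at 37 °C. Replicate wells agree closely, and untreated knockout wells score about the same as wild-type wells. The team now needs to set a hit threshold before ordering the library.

Question 1: Can this plate define a threshold?

No, it offers no defect to correct. Caveolae bud slowly, and missorting emerges after hours of lipid excess.

Question 2: What should replace it?

Load 5 µM albumin-complexed probe continuously for 3 hours at 37 °C, wash, and chase for 1 hour. Score the fraction of fluorescence in LysoTracker-positive compartments.

Question 3: What must be checked before ordering?

Because results vary between labs, confirm across several clones that loaded knockouts score higher than wild type, while the 15-minute controls still match.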